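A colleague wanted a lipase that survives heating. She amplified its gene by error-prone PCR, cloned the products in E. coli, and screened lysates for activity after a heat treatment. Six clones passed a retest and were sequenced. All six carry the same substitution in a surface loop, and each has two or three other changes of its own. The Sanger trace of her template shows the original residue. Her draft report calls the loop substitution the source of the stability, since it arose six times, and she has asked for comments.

A variant too scarce to show in a template's trace can make up most of a library before any screening. Sanger sequencing can miss variants below roughly 15–20%, and a bottleneck in amplification or cloning can enrich one of them, or an early PCR error. Its descendants then collect different extra mutations. These six winners could therefore have inherited one neutral change. The draft needs the following work.

1. Return to the saved, unscreened library and plate it with selection for the plasmid only. Pick about four colonies at random, regardless of lipase activity, and sequence them. This matters most, and rereading the template cannot replace it.

2. Tabulate every change in both groups, counting identical winners once. Include silent changes, since one that always accompanies the loop substitution suggests a common ancestor.

3. Treat anything found in both groups as probable background. Estimate its starting frequency, f, from the random clones. A neutral change appears in all k winners with probability f^k, so at f = 0.9 it would be in all six about half the time.

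4. If the random clones lack the substitution, sequence more before claiming enrichment. The chance of detecting it in n clones is 1 − (1 − f)^n, which for four is 94% at f = 0.5 but only 59% at f = 0.2.

5. Rank the mutations that remain, favoring different substitutions that cluster together or make a similar chemical change.

6. Introduce each candidate, and the loop substitution, singly into a clonally purified, verified parent. Compare heat survival with that parent using fresh cells. Retest candidates that fail alone together with the loop change, because background can still affect function.

Until then, the report should say that the loop substitution may be library background and that its effect is unknown.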